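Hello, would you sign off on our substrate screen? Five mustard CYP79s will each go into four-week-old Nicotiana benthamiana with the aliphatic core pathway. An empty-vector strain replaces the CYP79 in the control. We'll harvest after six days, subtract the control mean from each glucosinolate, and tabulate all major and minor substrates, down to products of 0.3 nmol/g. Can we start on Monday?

Reply: Your smallest entries depend on a baseline measured where no enzyme has been added. If adding one lowers that baseline, every corrected value for that product comes out too small, however often you replicate.

In these leaves, the empty-vector control makes roughly 1 nmol/g of benzyl glucosinolate, and with the aromatic core pathway it can also make 2-methylpropyl glucosinolate. Either can disappear alongside a highly active CYP79 that uses other amino acids, possibly by competition. Weaker enzymes may suppress less. Still, a candidate making three times your cutoff could be tabulated as making nothing.

Make a few changes before Monday, since that control can't serve as a fixed blank. Include CYP79D2 to test the benzyl background and CYP79A2 to test the 2-methylpropyl background, with downstream genes and strain doses matched throughout. Tabulate uncorrected amounts beside all the controls and the detection limits. Don't subtract the new controls either, as your candidates may suppress differently. Score a significant excess over empty vector as support, and a tie as undecided, since it could be all enzyme. Finally, label the table as applying to the aliphatic pathway, and repeat with the aromatic set before ranking or excluding substrates.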